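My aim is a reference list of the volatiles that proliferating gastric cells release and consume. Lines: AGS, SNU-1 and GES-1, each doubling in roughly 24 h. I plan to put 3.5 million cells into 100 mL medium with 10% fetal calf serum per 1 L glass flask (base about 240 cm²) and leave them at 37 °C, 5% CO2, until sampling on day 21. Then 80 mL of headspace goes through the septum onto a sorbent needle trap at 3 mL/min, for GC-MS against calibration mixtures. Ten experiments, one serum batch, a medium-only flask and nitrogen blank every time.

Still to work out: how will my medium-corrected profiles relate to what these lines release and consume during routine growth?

I picture the cells settling in at about 15,000 per cm², with plenty of room and food. Doubling daily, 3.5 million become 28 million by day 3 and 56 million by day 4. On 240 cm², the adherent AGS and GES-1 cells will be confluent at roughly that point. SNU-1 grows in suspension and reaches about a million per mL around day 5, so it gains only a day or two.

Would the glass flask or the sampling itself kill them? Over the first three days, 100 mL is ample medium, provided attachment and gas exchange are adequate. Drawing 80 mL takes about 27 minutes and removes under a tenth of the headspace, which should hardly trouble a culture kept warm.

But these cells wait until day 21, with no feeding described. They run out of space, deplete glucose and glutamine, and sit in accumulating lactate and ammonia, with falling oxygen too if the flask is sealed. Growth would have to be several times slower than stated for them still to be proliferating. Instead, I expect about two weeks of arrest, starvation and extensive death. Damaged membranes can yield aldehydes and hydrocarbons through lipid oxidation, while dead cells stop clearing aldehydes from the medium. A compound consumed during growth could therefore appear unchanged or even released. The medium-only flask cannot correct for this, because it contains neither dying cells nor spent medium.

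Your profiles will therefore describe exhausted, largely dying cultures, mixed with whatever persists from early growth, and could be reproducible across all ten experiments while misrepresenting routine metabolism in both size and direction. I would sample at about 48 to 72 hours, with equally aged medium controls, and confirm at harvest that cells are subconfluent, still increasing in number and above roughly 90% viability.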